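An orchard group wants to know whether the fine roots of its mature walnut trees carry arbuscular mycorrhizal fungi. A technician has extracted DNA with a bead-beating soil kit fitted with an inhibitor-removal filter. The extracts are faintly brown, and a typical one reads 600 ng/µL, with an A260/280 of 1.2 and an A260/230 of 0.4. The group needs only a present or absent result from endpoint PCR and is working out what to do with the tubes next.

An absorbance reading adds together everything in the tube that absorbs at that wavelength, whether or not it affects polymerase. Root phenolics absorb in the same region as DNA, so they inflate the apparent concentration and distort both ratios.

It follows that ratios cannot decide whether a prep will amplify. That depends on having enough target and sufficiently little inhibitor in the reaction. An inhibitor-removal filter can deliver this while leaving plenty of absorbing material, whereas a CTAB prep with slightly better ratios can fail. Rejecting these tubes would probably waste usable DNA.

Now consider dilution. Bringing a reading of 600 to a nominal 20 ng/µL takes a 30-fold dilution, which also cuts any inhibitor 30-fold. Using 2 µL in 25 µL supplies a nominal 40 ng. Even if only a tenth were DNA, 4 ng would remain, and a short, multicopy target needs little template. The procedure follows from this reasoning.

1. Keep the extracts. For new samples, grind about 250 mg of roots in liquid nitrogen and use the same kit, adding buffer if the roots absorb it.
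2. Dilute each by its reading divided by 20.
3. Amplify 2 µL in a 25 µL Taq reaction with 1 µM each of AMV4.5NF and AMDGR. Run 35 cycles of 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.
4. Accept a distinct band near 300 bp if the no-template control is blank. Faint, much smaller products are probably primer dimers.
5. Retest failures with more and less template, and spike them with amplifiable DNA. A failed spike indicates inhibition, while a successful one points to insufficient target.

Practical support is limited and comes from colonised coffee roots, so let this trial decide for walnut. Sequence a band to confirm its identity. Success does not establish suitability for quantitative PCR, long amplicons, community sequencing or weakly colonised roots.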